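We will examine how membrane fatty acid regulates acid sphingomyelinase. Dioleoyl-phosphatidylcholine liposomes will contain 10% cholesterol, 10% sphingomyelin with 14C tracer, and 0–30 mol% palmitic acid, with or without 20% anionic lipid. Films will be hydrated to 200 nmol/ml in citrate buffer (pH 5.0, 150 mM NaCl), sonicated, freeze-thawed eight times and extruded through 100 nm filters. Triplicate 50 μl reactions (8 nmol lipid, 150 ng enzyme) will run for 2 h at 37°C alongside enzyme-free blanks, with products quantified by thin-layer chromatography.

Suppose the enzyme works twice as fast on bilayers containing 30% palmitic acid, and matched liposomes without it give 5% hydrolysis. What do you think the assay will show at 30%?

Whether a doubled rate gives doubled product depends first on how much substrate remains available. Each reaction contains 0.8 nmol sphingomyelin, so 5% hydrolysis is 40 pmol and twice that is 80 pmol. In largely unilamellar vesicles, roughly half the substrate, or 400 pmol, faces the enzyme. You would therefore consume about 10% and 20% of the accessible pool. Even if the rate fell in proportion to the remaining substrate, the faster reaction would reach about 9.5% of the total, so depletion barely compresses the difference.

I also considered whether so much single-tailed lipid could act as a detergent and present sphingomyelin in micelles. That would require substantial ionised fatty acid. Palmitic acid in a phosphatidylcholine bilayer has an apparent pKa of roughly 7 or higher, so at pH 5 it is almost entirely protonated and stays in the membrane. Anionic lipid favours protonation further. Packing may change, but solubilisation is unlikely, and extrusion gives the preparations similar starting sizes. Modest diameter differences around 100 nm shift the exposed fraction by only a few percentage points, far too little to create or conceal a twofold effect.

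I would expect about 10% hydrolysis at 30% palmitic acid after blank subtraction, or roughly 75–80 pmol product in 2 h, compared with 40 pmol in the matched control. The assay should show the approximately twofold stimulation.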